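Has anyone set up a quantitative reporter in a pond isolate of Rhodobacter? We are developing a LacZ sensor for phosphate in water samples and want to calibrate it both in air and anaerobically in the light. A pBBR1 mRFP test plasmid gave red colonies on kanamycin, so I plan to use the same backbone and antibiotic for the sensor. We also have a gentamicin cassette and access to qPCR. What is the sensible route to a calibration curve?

Establish that your isolate keeps the actual sensor plasmid before calibrating it. Red colonies show only that some cells express a different construct. In another purple bacterium, Rhodopseudomonas palustris CGA009, kanamycin holds pBBR1 mRFP well but can leave less than one plasmid per chromosome with lacZ cargo or an RSF1010 origin. Gentamicin at 300 µg/mL is the default there. Neither that preference nor that dose is established for your isolate, so compare both markers.

1. Find an inhibitory concentration of each drug for untransformed cells in your assay medium. Follow how long growth continues after addition, then wash the cells and plate them without antibiotic for ten days. Prefer a drug that acts quickly and leaves nothing to recover. Weak killing is only a suspected cause of poor maintenance, so you still need the DNA measurement below.
2. Assemble the complete phosphate sensor with each marker. Reverse the resistance cassette or put a terminator after it, since transcription running into lacZ could swamp the phosphate response.
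3. Grow several independent transformants, including some revived from frozen stocks, and prepare total DNA midway through exponential growth.
4. Quantify the marker and a gene you know occurs once on your isolate's chromosome. Both qPCR standard curves should have 90–110% efficiency. Copy number is the marker count divided by the chromosomal count. Give this result the most weight, because a value below one means that some cells contribute turbidity without carrying a sensor.
5. If you add a fluorescent version, validate it separately and count its nonfluorescent cells by cytometry.
6. Repeat the killing and copy number tests anaerobically in the light, where plasmid levels may be very different. LacZ suits that condition, whereas mRFP needs oxygen to mature.

When a version fails, try the other marker before adding more drug, which may merely slow growth. Then make a separate calibration curve for each growth mode with a version that passes.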